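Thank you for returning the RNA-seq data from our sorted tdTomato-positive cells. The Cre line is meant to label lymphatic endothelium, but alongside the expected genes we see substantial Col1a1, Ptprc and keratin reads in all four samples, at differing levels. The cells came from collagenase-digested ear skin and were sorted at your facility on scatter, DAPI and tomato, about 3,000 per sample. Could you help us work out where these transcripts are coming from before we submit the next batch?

My best bet is carryover during sorting. Fibroblast, leukocyte and keratinocyte transcripts together, at varying levels, fit contamination better than Cre activity in all three lineages. I would consider these sources in order:

1. Other cells may be sorted alongside yours, especially as doublets, since lymphatic fragments dissociate incompletely. Filter just before sorting, add DNase during digestion and about 2 mM EDTA to the sort buffer, and use forward and side scatter singlet gates in purity mode.
2. The tomato gate may include false positives, because skin is autofluorescent and macrophages ingest labelled material. Set it using Cre-negative reporter skin, plotting tomato against an empty channel. Select CD31 and podoplanin double-positive cells, excluding CD45, EpCAM and PDGFRα.
3. RNA and debris from damaged cells may travel in the droplets, which is particularly plausible for keratins. Shorten the digestion, wash twice and keep everything cold afterwards.
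4. The Cre may label other cells. Lyve1-Cre, for example, also marks some leukocytes and blood endothelium. A constitutive Cre can also fire briefly in the early embryo and permanently mark many lineages, however specific the gene is in adults. If the pilot below suggests recombination, check blood and liver for broad labelling against Cre-negative reporter littermates. The antibody panel will clean up the sort, but an inducible driver such as Prox1-CreERT2 is preferable if you also need specific deletion.

The quickest test is one pilot digest stained with that panel, checking that the epitopes survive your enzyme. See how many events in your original gate carry the unwanted markers, then sort some onto a slide. Red cells attached to unlabelled ones indicate doublets, red puncta suggest uptake, and uniformly red single cells of another lineage suggest recombination. If they look clean, run qPCR on cell-free supernatant, matched to the sorted volume, to check for ambient RNA.

Meanwhile, look in the existing data for broader signatures, such as Dcn, Lum and Pdgfra alongside Col1a1. Low-abundance lineage genes favour whole contaminating cells.

For the next batch, accept fewer cells, since 1,000 clean ones sorted directly into lysis buffer suit a low-input kit. Avoid pooling the two batches for differential expression, as the change in purity could look like biology.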